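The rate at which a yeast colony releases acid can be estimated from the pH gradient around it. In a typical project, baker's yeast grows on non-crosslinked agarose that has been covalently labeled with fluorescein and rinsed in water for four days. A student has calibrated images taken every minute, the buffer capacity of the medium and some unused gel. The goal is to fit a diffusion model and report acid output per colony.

The fit assumes a stationary indicator, yet days of rinsing can leave much of it unbound, distorting the gradient even when the rinses look clean. Before fitting, photobleach spots in the unused gel and follow them for about 500 seconds, one for 1–2 hours. Returning fluorescence reveals mobile dye. If it returns, dissolve cell-free labeled agarose completely in DMSO, precipitate it with acetone and soak it in acetone overnight. Rinse, dry and recast it, then confirm that bleached spots stay dark. Calculate acid output from new images made with that material.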